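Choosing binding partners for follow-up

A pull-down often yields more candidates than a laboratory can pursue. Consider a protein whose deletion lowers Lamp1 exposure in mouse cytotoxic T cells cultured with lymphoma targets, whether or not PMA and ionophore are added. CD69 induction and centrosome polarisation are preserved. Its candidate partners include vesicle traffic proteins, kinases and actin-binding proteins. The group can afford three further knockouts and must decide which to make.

The shortlist depends on locating the defect correctly. Vesicle proteins seem the natural choice, because bypassing the TCR did not restore secretion. However, drug-stimulated cells still need integrin-mediated contact to degranulate fully. Loss of the actin-binding protein talin produces this same phenotype, so all three knockouts could be spent on the wrong pathway.

Before ranking partners, measure Lamp1 after 90 minutes with no stimulus, drugs, targets, and both. Subtract the drugs-only value from the combined value to obtain the target-dependent component. Also mix differently labelled T cells and targets equally, and determine by flow cytometry what fraction of T cells form conjugates.

Selective loss of the target-dependent component, with fewer conjugates, favours partners linked to integrins and actin. Confirm this through ICAM-1 adhesion and DNA tension probe assays. A diminished drugs-only response with intact contact favours vesicle proteins, provided controls rise clearly above background.

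Because published experience is inconsistent, first check that LFA-1 blockade reduces the target-dependent component in control cells, using targets that express ICAM-1.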